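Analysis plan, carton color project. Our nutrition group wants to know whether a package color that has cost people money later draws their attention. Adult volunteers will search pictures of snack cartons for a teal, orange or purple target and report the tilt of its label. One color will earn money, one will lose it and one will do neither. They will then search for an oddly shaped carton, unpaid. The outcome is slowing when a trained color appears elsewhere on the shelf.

Errors and timeouts will score zero for every carton, because charging more for misses would reward attending to the losing color. Correct responses to that color will cost 10¢ with probability 0.8 and otherwise earn 10¢. Gain odds will be reversed, and neutral will pay nothing. We expect volunteers largely to continue answering. To equalize successful selections, each trial will show whichever color has the fewest correct responses. We will compare loss with trained neutral distractors, then probe deliberate withholding by testing whether slowing is greater among volunteers who afterward attribute their earnings to color.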